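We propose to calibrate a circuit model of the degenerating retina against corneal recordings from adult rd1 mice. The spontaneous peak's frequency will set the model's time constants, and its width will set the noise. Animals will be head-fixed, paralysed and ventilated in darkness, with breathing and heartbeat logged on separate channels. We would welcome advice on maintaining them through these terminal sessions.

Most reviewers would ask about cardiorespiratory artefacts, but the separate channels will let you identify those.

My concern is that a treatment common to all subjects will lie beneath numbers presented as the tissue's own. When such a treatment acts on the system, replication reproduces its effect faithfully. Fly anatomists meet this when a genetic line used to label neurons apparently shortens their branches, possibly through toxicity. Each additional brain shows stunted cells, and it takes an independent label to expose them.

Your shared treatment is the anaesthetic, and urethane would be the customary pick for long terminal work. No analogy could tell you its effect, and the mechanism is unknown, but it slows the rd1 rhythm to 7-8 Hz and narrows the peak to roughly 1 Hz. You would fit a circuit that is too slow and too regular.

Please specify ketamine/xylazine, which gives a 10-15 Hz peak about 5 Hz wide even with paralysis and ventilation, and agrees in frequency with isolated retina. Induce intraperitoneally with 87.5 and 10 mg/kg respectively, and supplement with 10% ketamine doses before the hour is up. Work out that schedule in unparalysed mice, and use heart rate to watch for arousal. Omit benzodiazepines, since diazepam nearly abolishes the rhythm. As the evidence comes from few animals, none awake, describe the fitted parameters as those of anaesthetised mice.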